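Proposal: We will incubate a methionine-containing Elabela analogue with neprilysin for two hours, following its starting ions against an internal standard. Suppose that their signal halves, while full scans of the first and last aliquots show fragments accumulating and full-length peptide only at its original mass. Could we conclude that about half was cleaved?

Review: You are estimating a total from one chemical form, which undercounts whenever material moves into forms that the detector ignores. Plant cells, for instance, hide phenolic compounds from an assay by attaching sugars to them. The equivalent here would be methionine oxidation, which shifts uncut peptide away from the monitored mass and exaggerates cleavage.

That requires a pool of heavier, full-length peptide, however, and your supposed scans show none at either end of the incubation. They also come from the reaction itself, with the enzyme present in the final aliquot. The starting ions therefore represent the uncleaved pool, and the fragments explain its decline. Yes, report about half cleaved, using the ratio to the internal standard relative to time zero, as proposed.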